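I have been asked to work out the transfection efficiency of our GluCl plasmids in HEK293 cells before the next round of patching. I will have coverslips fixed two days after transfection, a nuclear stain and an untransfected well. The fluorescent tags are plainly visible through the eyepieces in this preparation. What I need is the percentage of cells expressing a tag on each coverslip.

I would worry about classification in fixed mouse dorsal root ganglia given Cre-dependent GluCl by two short-CAG AAV9 vectors. Staining there is weak, and counting may require RNAscope. But these are transfected cultures with tags I can readily see, so fluorescence is enough. I will choose fields using the nuclear channel, image everything at the same settings, and set the cutoff above the untransfected well's background. Then I will divide fluorescent cells by total cells and report that percentage for each coverslip.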